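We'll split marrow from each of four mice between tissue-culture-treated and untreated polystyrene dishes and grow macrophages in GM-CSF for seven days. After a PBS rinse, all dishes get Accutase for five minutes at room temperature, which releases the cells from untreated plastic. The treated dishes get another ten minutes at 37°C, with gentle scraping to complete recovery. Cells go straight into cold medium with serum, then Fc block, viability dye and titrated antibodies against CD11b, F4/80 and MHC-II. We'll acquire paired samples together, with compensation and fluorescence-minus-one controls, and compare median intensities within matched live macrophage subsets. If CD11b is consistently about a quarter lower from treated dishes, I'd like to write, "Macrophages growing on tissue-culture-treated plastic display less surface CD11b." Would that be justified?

The claim concerns CD11b on cells growing in the dish, whereas the measurement concerns antibody bound after harvesting. The two agree only if the intervening steps affect both groups equally.

Splitting each marrow controls for differences between mice. Paired acquisition, compensation and titrated antibodies address instrument and staining differences. Viability gating and matched subsets reduce distortion from dead cells and from the mixed populations that GM-CSF produces.

Detachment, however, is unequal. One group receives five minutes of Accutase at room temperature. The other receives three times the exposure, including ten minutes at 37°C, followed by scraping. Accutase is gentle but proteolytic, and CD11b is exposed on the cell surface. During that extra period its epitope could be cleaved, or the protein could be internalised or left behind with torn adhesion sites. Warming and handling could also bring intracellular CD11b to the surface, so neither the size nor the direction of the net effect is known.

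The later steps cannot remove this difference. Cold medium with serum limits further digestion but does not restore lost protein, and a cell with cleaved CD11b can still exclude viability dye. Stable F4/80 or MHC-II would not settle the matter, because proteins differ in protease sensitivity. Consistency across four mice would not help either, since the same harvest difference accompanies every pair. A loss of one quarter could therefore arise entirely after culture has ended.

The sentence would not be justified by this design, which shows only that CD11b staining is lower after one combination of plastic and harvest. The comparison should be repeated with both dish types receiving the same full Accutase exposure, warming and scraping, while a portion of the untreated-dish cells is kept on the short protocol to measure how much of the difference harvesting alone produces.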